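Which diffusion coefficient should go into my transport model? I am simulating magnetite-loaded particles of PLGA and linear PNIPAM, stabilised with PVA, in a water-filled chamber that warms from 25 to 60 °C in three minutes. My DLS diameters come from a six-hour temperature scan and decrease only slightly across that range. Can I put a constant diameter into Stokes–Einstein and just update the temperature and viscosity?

Remeasure the hot diameter first. Your scan averaged about 0.1 °C/min, whereas the chamber heats at about 12 °C/min. Uncrosslinked PNIPAM particles end up smaller when they cross their transition quickly, and holding them hot in water does not erase that history. A nearly flat scan can belong to particles that halve in diameter in your chamber, making your diffusion coefficient about half what it should be.

At your working concentration, take five readings at 25 °C, jump to 60 °C at the chamber's rate, wait about 30 seconds and take five more. Check recovery and repeatability over three to five cycles. The effect varies with formulation, so don't simply assume a factor of two.

Then use D = kT/(3πηd), with Boltzmann's constant k, absolute temperature T, hot-water viscosity η and the new hydrodynamic diameter d. Keep the slow scan for locating the transition.

Document the achieved rate, weighting, medium and time since heating. If you switch to PBS, measure afresh and promptly, because continuing aggregation could make d time-dependent.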